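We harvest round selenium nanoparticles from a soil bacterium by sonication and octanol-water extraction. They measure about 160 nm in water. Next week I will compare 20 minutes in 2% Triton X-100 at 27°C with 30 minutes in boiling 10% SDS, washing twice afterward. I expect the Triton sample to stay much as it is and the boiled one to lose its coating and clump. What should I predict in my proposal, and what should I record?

Predict that Triton will remove less of the lipid-rich coating but may produce more clumping. Leave the SDS size prediction open: even one strain can show no significant change or stepwise growth with coating loss, for reasons unknown. Laboratories disagree, so test this yourself.

Split three independent batches into untreated, Triton and SDS portions, including 0, 10 and 30 minutes of boiling for SDS. Wash them identically. Quantify particle-bound lipid, protein and carbohydrate per dry mass. Independently record diameter, polydispersity and zeta potential. Confirm clumps by electron microscopy, because high polydispersity makes light-scattering diameters unreliable.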